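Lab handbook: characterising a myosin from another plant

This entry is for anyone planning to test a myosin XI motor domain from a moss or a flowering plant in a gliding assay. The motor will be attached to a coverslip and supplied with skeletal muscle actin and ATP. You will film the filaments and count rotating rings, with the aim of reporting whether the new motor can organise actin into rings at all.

A hasty report of "no rings" could blame the motor for an overloaded chamber. With the Chara corallina myosin XI motor domain, rings stabilise in about ten minutes at 15 filaments/µm², but three to five times that density favours streams and makes rings rarer and two to three times later. Those figures may not transfer to your motor, so check both loading and timing.

1. Watch dilute actin and raise the myosin loading until single-filament curvature levels off. This establishes whether the motor curves filaments, and in which direction.

2. Prepare chambers with 1, 2.4 and 7 µM filamentous actin, each containing a trace of labelled filaments. This step matters most, because a single generous loading could hide the ability you are testing.

3. Use one myosin preparation, one myosin loading and identical perfusion throughout, so that differences can be attributed to actin. Omit methylcellulose, since 0.5% or more destabilises rings in the Chara assay.

4. Bind the actin without ATP and wash with ATP-free buffer. This order works and keeps handling consistent, though it is not known to be superior for ring formation.

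5. Calculate density as labelled filaments ÷ (area counted × labelled fraction). The concentration you pipette does not tell you how much this surface retains.

6. Add ATP and count rings in several fields at 10, 25 and 45 minutes. Continue to 90 minutes or more for a slow motor, so that late rings are included. Close the shutter between observations to limit bleaching.

7. Look for rings that remain in place and rotate, because early ones can dissolve.

8. If no chamber produces rings, recheck single-filament curvature to confirm that the preparation still drives curved paths.

Move towards whichever actin loading gives more rings, and base your report on that condition, stating its measured density and observation time.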